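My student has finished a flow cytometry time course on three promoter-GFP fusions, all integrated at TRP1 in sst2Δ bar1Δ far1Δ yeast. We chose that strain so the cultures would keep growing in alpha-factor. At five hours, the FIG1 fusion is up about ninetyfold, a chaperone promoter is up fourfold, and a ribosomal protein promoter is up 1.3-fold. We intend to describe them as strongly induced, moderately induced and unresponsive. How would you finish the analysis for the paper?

Two of those labels may change. Pheromone increases reporter protein per cell generally, by as much as three- to fourfold in sensitized strains, and this multiplies any promoter-specific change. Removing FAR1 prevents arrest, but the cells still shmoo and brighten. A dose series or STE12 deletion would not settle the matter, since the general boost depends on both.

The essential addition is a constitutive comparison.

1. Place the same GFP under the PGK1 and TDH3 promoters at TRP1 in your background. Repeat the experiment with these and a reporter-free strain at every dose and time.
2. Collect side scatter (SSC), and make sure the gates admit elongated cells.
3. Subtract the reporter-free signal for the matching treatment to get F. The raw change is R = F(treated)/F(untreated).
4. Using linear values, compute N = F/SSC and then N(treated)/N(untreated).
5. Inspect that ratio for the two controls. If it is far from one, scatter has not accounted for the boost, and you should not rely on it alone.
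6. Take the controls' raw fold change as B for each condition, and calculate R/B with replicate uncertainty from both terms. Use your own B, because it varies with strain, dose and time.
7. Read corrected values near one as no detectable specific regulation. Follow up values clearly above or below one with mRNA measurements.

To see what is at stake, suppose B turned out to be four. FIG1 would remain strongly induced, at a little over twentyfold. The chaperone promoter would show no specific response, and the ribosomal promoter would fall to about a third, suggesting repression.

Publish the raw and corrected values side by side. Avoid assigning a mechanism to the boost, which remains unresolved, as relative mRNA measurements cannot rule out a global change in transcription.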